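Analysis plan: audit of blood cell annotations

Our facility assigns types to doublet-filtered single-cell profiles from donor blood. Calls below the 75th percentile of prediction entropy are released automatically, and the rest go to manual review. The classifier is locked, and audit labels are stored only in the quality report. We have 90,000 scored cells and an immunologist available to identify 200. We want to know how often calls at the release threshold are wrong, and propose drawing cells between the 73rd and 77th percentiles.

Rationale. Sampling around a moderate uncertainty percentile causes trouble when the chosen cells become training data. There it can yield a worse classifier than random selection, and the better course is to filter artifacts and label the most uncertain cells. Here the model is locked, so the labels cannot affect what it learns. The band is simply the population we want to describe, and we will sample it as proposed.

Sampling. We will draw 200 cells at random from the 73rd to 77th percentiles. The immunologist will identify each from its markers without seeing the automated call. Cells she cannot resolve will be counted and reported separately.

Estimation. The error rate will be the number of disagreements divided by the number of resolved cells. We will give a 95% confidence interval, resampling by donor to allow for dependence among cells, and list which types were confused.

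Interpretation. The estimate treats her labels as correct and applies only near the threshold. Estimating error across all released calls would require a sample drawn from all of them.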